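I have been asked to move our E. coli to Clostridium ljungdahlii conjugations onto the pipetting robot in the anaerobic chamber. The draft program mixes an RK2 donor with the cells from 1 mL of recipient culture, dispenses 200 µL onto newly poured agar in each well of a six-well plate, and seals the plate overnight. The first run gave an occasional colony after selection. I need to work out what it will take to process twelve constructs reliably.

Where does the water go in a sealed well? Mostly nowhere, and that worries me more than pipetting accuracy. RK2 transfer works poorly in wet matings, probably because cells need dry agar to draw them together. The robot would faithfully repeat a bad mating.

I'll leave rich, antibiotic-free 1.5% agar unsealed and inverted at 37 °C for one to two days, then make it anaerobic. A few minutes of airing is unlikely to do.

I also need about forty times more recipient, since I can expect only a couple of transconjugants per million. Each mating gets 40 mL at OD600 0.2–0.3, plus 40 mL of donor at 0.2–0.5, washed anaerobically. I'll combine the pellets in about 100 µL, spread them, and omit the seal so that they dry completely during 12–20 anaerobic hours at 37 °C. Afterwards I'll embed the cells in selective low-melting agarose.

Can one well absorb that much? I don't know, and the evidence on drying is narrow. I'll compare wells with full-sized dried plates in triplicate, scoring transconjugants per recipient, before fixing the program.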